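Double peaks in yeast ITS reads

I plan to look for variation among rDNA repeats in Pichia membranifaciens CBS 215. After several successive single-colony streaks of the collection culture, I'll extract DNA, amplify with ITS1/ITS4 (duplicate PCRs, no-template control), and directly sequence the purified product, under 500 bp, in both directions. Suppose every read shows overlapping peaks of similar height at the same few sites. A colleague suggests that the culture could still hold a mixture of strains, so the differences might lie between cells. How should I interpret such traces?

Direct ITS sequencing normally gives a clean trace because the culture is clonal and its many rDNA repeats have been homogenized by concerted evolution. Reproducible double peaks mean that one of these conditions has failed, unless the PCR or sequencing produced them. Such artefacts are very unlikely here, since polymerase errors would not recur at the same sites in independent reactions, and sequencing noise would not match on both strands. A clean no-template control would also argue against reagent contamination.

The colleague's suggestion depends on whether streaking yields clones. It does so when cells separate readily and a colony usually grows from one cell. Pichia membranifaciens is a budding yeast, and although it can form films and pseudohyphae, cells joined by budding are themselves clonal. A clump might occasionally carry two strains through one streak. To explain these traces, however, both would have to pass through every successive isolation and finish in nearly equal template proportions. A trace contaminant would not give peaks of similar height. A persistent mixture is therefore very unlikely, and sequencing a few fresh subclones would show it by yielding different, clean sequences.

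Homogenization is the weaker assumption, since it can be incomplete, particularly in a diploid or a strain of hybrid ancestry. Double peaks confined to a few positions suggest substitutions between sequences of equal length, because an insertion or deletion would scramble the trace downstream.

The traces should be read as intragenomic ITS polymorphism: CBS 215 carries at least two repeat types, both abundant and in roughly comparable amounts. The sites can be recorded with IUPAC ambiguity codes, and cloning the amplicons would show which bases occur together. Peak heights do not give exact copy numbers, and the traces cannot show whether the variants are interspersed in one array or lie on separate homologous chromosomes.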